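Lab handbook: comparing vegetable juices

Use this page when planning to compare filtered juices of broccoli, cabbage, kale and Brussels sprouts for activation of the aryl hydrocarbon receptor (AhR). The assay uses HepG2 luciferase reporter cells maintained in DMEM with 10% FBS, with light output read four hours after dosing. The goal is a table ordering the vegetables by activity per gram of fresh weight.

1. **Plan to take the cells out of DMEM for dosing.** This matters most. In one HepG2 AhR line, and possibly others, serum-free DMEM reads approximately 200–300 times higher than PBS after four hours. Keeping it dark from delivery does not stop this. The usual 10% FBS takes away between a third and nearly all of the signal, so juice added straight to growth medium is judged against a shifting baseline.

2. **Prepare matching dilutions in two fluids.** Use calcium- and magnesium-free PBS and 100% adult human serum. Each supports induction with less background than complete medium. Keep the added volume small and equal, and match doses by fresh weight.

3. **Include controls in both.** Run vehicle and a known agonist in triplicate alongside triplicate juices. These show the baseline and whether the cells can respond.

4. **Aspirate, rinse gently, dose and incubate for four hours.** Rinsing limits medium carryover. Inspect the wells before lysis, since lost cells also reduce light output.

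5. **Calculate within each fluid.** Divide the mean juice signal by the mean vehicle signal. Borrowing the other fluid's control would confuse the fluid's effect with the vegetable's.

6. **Compare the two rankings.** They can run in opposite directions, and a true agonist may act only weakly in PBS. Consult the serum result before calling any juice inactive.

7. **Confirm by CYP1A1 mRNA.** A reporter leader need not lead on the cell's own gene. If you also want a Western blot, expose in serum and expect modest, variable induction. The protein is undetectable after PBS exposure.

8. **Test medium before returning to it.** Compare it, freshly added, with PBS or serum using the step 3 controls for four hours on two days. Accept it only if its baseline stays comparably low and induction is good both times. Otherwise, use the fluid with the greater repeatable induction.

9. **Write the table.** Rank vegetables where both fluids and mRNA agree, and list the rest separately by fluid and readout.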